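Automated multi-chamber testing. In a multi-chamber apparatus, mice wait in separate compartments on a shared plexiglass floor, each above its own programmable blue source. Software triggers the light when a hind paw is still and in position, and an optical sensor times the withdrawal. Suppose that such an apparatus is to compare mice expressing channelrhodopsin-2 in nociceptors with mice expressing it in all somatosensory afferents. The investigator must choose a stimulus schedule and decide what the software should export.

The simplest schedule repeats a brief pulse and exports one average per animal. However precise the apparatus, this gives an incomplete comparison. The two lines differ only modestly under pulses, but under slow ramps the nociceptor line withdraws early and consistently, whereas the all-afferent line withdraws much later on some trials. The spread is mostly within animals, so averaging conceals it.

The schedule therefore needs both waveforms. After a short pilot to choose peak intensity and spacing, acclimated mice receive five 100 ms pulses at each of five intensities to locate the 50% threshold, followed by three at each step above it. Each also receives seven 15 s ramps that terminate at withdrawal. Ramps supply a different neural input, because spikes are less synchronized and the opsin desensitizes in sustained light.

The software should export every trial, although the mouse remains the statistical unit. For each waveform, plot the cumulative latency distribution, then compare the lines on each mouse's median latency and its coefficient of variation, defined as the standard deviation divided by the mean.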